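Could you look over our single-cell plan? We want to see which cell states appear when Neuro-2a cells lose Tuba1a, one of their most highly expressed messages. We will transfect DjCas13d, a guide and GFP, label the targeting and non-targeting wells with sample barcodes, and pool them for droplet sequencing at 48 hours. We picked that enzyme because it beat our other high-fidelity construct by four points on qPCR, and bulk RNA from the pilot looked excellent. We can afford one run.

Build the run around hfCas13d, with both your Tuba1a guide and your non-targeting guide. For such a highly expressed message, four points of knockdown should not decide the enzyme.

Each Cas13d molecule that binds its target can start cutting other RNAs, and Tuba1a will activate many. DjCas13d can then misregulate hundreds of genes while ribosomal RNA still looks excellent. Droplet sequencing will record that disturbance just as bulk sequencing would, and it could resemble a new cell state. Your control cells contain inactive enzyme, and profiling more cells only strengthens the false signal. You can generally expect similar depletion from hfCas13d with much less disturbance.

Experience differs among laboratories, so run a flow cytometry check first. For each enzyme, divide GFP intensity with the Tuba1a guide by intensity with the control guide at 24 to 48 hours. Consistent values under one suggest collateral cutting, although normal values cannot exclude it.

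Afterwards, compare GFP and Cas13d counts between groups. Since hfCas13d is not perfectly clean either, reproduce any interesting state using CRISPR interference.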